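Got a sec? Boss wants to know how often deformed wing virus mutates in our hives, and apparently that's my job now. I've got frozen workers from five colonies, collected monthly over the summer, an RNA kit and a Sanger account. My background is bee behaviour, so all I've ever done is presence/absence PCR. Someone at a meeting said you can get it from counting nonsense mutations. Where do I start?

Start by asking your boss whether "how often" means errors per replication or change in the hives over summer. Your kit suits the second, so I'd do that:

- Extract RNA from pools of about 20 workers per colony, first and last months first.
- Make random-primed cDNA and amplify about 800 bases with published primers covering DWV-A and DWV-B.
- Sequence both directions and compare months, adding the middle ones if anything shifts.

Expect few changes, and double peaks where strains mix. Differences may reflect strain replacement.

Counting nonsense mutations does estimate errors per replication, because those genomes are dead ends, but they're far too rare for bulk Sanger to see. For that, keep some RNA at −80°C and find a virology collaborator with error-corrected deep sequencing.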